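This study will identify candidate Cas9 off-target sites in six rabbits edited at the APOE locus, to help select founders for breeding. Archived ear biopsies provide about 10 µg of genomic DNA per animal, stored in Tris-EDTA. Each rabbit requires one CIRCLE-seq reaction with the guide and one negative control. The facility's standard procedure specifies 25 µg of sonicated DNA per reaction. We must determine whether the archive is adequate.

The conventional first move would be to scale the standard yield down, predict 100 ng of circles per rabbit, and schedule new biopsies. That prediction applies only to sonication. Because enzymatic fragmentation may improve recovery severalfold, we will evaluate it before resampling any animal.

We will first remove the storage EDTA, which would inhibit digestion. A time course on surplus rabbit DNA, isolated by the same procedure, will establish conditions for 300 bp fragments. We will then take 4 µg through the full circle preparation and define recovery as output mass over input mass. This pilot is required because the expected benefit has little independent support.

The input needed per rabbit will be 500 ng divided by recovery. The archive will therefore be judged adequate at 5% recovery or above, and new tissue will be sought only otherwise.

After cleavage and sequencing, we will check on-target rank and the guide and PAM consensus, and review unusual reads for fragmentation artifacts. Candidates will count as edits only after amplicon sequencing against wild-type controls.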